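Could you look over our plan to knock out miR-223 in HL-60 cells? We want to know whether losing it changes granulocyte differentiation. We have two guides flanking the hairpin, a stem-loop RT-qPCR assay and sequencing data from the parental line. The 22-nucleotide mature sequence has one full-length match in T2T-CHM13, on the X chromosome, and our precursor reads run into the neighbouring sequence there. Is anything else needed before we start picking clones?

Go ahead with the deletion as designed. A hairpin knockout can miss its purpose when another locus also supplies the mature RNA. That concern arises mainly with very short sequences, which can match by chance, and with sequences found in ribosomal DNA, most of which older assemblies omit. Your sequence matches once in a complete assembly, and your precursor reads point to the same place. You have no second candidate to investigate.

1. Isolate several independent clones, along with control clones given a non-targeting guide.
2. Sequence across the deletion and confirm that no intact allele remains.
3. Measure mature miR-223 in the clones and parental cells under the same differentiation conditions. Use a synthetic RNA pool lacking miR-223 as the blank.
4. Compare differentiation between the confirmed knockouts and controls.

Expect the signal to fall to about the blank. If it persists, look first for a remaining allele or a mixed clone. Findings on microRNAs from ribosomal repeats are mixed between labs, but the routine measurement in step 3 is all the checking your case needs.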